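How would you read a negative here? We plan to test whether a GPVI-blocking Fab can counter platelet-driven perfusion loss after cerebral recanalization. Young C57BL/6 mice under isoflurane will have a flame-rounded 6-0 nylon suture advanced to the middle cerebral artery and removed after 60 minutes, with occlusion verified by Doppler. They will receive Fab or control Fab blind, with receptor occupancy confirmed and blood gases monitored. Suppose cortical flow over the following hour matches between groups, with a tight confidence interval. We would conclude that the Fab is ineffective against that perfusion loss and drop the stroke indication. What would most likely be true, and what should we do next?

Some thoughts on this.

Several ordinary explanations for a false negative are covered. Doppler verifies occlusion, occupancy argues against underdosing, blinding and blood gases limit bias and physiological drift, and a tight interval excludes a large effect on the measured flow. What remains is whether that flow contains a platelet-driven deficit for the Fab to correct.

A suture blocks the artery mechanically, and withdrawal reopens it abruptly without a dissolving thrombus shedding material downstream. Endothelial injury and secondary platelet recruitment can occur, but they need not limit cortical flow during the first hour in young, healthy mice. Early hypoperfusion can also reflect vasoconstriction after spreading depolarization, swelling, leukocyte plugging or a carotid left ligated. Platelet-dependent injury may develop over subsequent hours, and bulk cortical flow under a vasodilating anesthetic can miss patchy capillary obstruction or deeper striatal loss.

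Matching groups could therefore arise even with an effective Fab. If controls reperfuse well, there was little to rescue. If they reperfuse poorly, nothing in the design shows that platelets were responsible. Neither occupancy nor statistical precision supplies that missing evidence.

The most likely reading is that GPVI contributes little to first-hour cortical flow in this preparation, quite possibly because platelets contribute little to it. Whether the Fab counters platelet-driven perfusion loss would remain open, so there is good reason not to drop stroke on this result.

Next, establish that the model shows a perfusion deficit which platelet depletion prevents, following microvascular flow through about 24 hours and moving to a thrombotic occlusion with thrombolysis if none appears. Then test the Fab in that validated setting, with depletion as the positive control. Failure where depletion restores perfusion would be a negative worth acting on.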